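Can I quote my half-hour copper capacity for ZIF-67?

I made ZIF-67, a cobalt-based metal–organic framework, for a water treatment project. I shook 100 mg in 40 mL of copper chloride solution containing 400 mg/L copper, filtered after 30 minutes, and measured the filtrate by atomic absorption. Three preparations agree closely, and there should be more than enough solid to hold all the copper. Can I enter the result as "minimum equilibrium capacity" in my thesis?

For now, call it "uptake at 30 minutes". The word "minimum" assumes that captured copper stays captured, and a framework that transforms in solution can give some back.

Its zinc relative, ZIF-8, can do this in copper chloride even with sorbent in excess, settling about 20–25% below a reproducible half-hour uptake. Weak binding combined with framework collapse is the likely explanation. Results differ between laboratories, and the figure may not carry over to ZIF-67, so test your own material. Matching replicates cannot decide the matter, because every flask could be passing through the same temporary peak.

1. Prepare replicate flasks for 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and for 6 and 24 hours. Filter each promptly when its time is up.

2. Calculate q = (C₀ − Cₜ)V/m, using the starting concentration C₀, sampled concentration Cₜ, solution volume V and initial solid mass m. Your supply limit, C₀V/m, is 160 mg/g, but nothing obliges the solid to reach that ceiling.

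3. Plot dissolved copper against time before fitting anything. If it bottoms out and then climbs by more than the replicate scatter, copper is being released.

4. Read equilibrium uptake from the late plateau, where several successive points agree within error. This is the number for your thesis. List any peak separately as transient uptake.

5. If uptake falls, do not trust a pseudo-second-order fit, t/q = 1/(kqₑ²) + t/qₑ, for the rate constant k or equilibrium uptake qₑ. It can describe only rising uptake. A bend in t/q against t is a warning.

6. Compare powder diffraction patterns before and after exposure. Weigh and digest the recovered solid, and balance both copper and cobalt against the liquid. If the phase has changed, the plateau belongs to the transformed material.

When you turn to published capacities, compare only those with similar contact times and metal-to-sorbent ratios.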